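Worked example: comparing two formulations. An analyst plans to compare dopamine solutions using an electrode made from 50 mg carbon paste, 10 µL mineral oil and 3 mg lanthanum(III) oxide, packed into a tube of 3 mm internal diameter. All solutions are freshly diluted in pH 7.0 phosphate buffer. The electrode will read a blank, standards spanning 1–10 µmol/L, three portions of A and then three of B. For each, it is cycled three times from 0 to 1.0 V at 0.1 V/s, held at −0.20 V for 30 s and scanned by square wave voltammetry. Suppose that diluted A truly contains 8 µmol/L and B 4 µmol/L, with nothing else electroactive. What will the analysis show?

Both solutions lie within the calibration range, so A should give about twice the blank-corrected peak current of B.

The same surface is used throughout, however, and oxidised dopamine can form an adherent film at pH 7. Could that distort the comparison? Film growth is most troublesome at high concentrations and over long oxidation times. Here dopamine is at most 10 µmol/L, each reading involves only about a minute of oxidation, and much of the product diffuses away, so modest drift is the likely extent of it. Even an illustrative 10% loss of response between A and B would only make B read 3.6 µmol/L, slightly widening the gap. Carry-over would push the other way, but to erase the difference it would have to contribute half of A's signal and persist through the cycling in all three portions of B. That is implausible.

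The straightforward reading therefore holds. A will come out near 8 µmol/L and B near 4 µmol/L, a roughly twofold difference.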